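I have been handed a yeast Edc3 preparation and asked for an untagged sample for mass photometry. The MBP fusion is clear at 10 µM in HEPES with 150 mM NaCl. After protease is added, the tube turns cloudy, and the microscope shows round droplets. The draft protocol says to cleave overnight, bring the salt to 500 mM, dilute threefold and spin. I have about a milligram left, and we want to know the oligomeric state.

That spin could throw away my Edc3. Its condensates resist salt and glycerol and form below 1 µM, so diluting to about 3 µM is unlikely to help. They do dissolve in arginine, and they need less at one hour than after a day, so the overnight wait has to go too.

I will leave most of the protein tagged and cleave a little at 10 µM. Within an hour of clouding, I will add pH 7.5 arginine to 0, 50, 100, 250, 500 and 750 mM at equal protein concentration, with high salt and glycerol alongside. After looking for droplets, I will spin and run a gel. The soluble fraction is the cleaved band in the supernatant divided by that in an equal unspun volume.

The lowest concentration giving nearly full recovery goes into the main cleavage, provided the protease tolerates it, and into every later buffer. I will measure that day, diluting at the last moment and matching arginine in the blank and calibrants. Because arginine may weaken native oligomers, I will compare two residual concentrations.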